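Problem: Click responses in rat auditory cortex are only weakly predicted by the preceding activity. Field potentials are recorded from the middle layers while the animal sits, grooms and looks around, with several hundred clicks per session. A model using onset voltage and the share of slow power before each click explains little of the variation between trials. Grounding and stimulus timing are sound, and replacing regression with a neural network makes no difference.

Check whether slow power means 1–5 Hz. That convention comes from anesthesia and can discard information about waking states that no model can recover. Compute power(a to b Hz) / power(1 to 50 Hz) over the two prestimulus seconds, varying a upward from 1 Hz and b from 5 to at least 40 Hz. Select each session's band by cross-validation within training trials. In awake mouse barrel cortex, expect roughly half again as much explained variance. The benefit in rat auditory cortex is uncertain, so compare against 1–5 Hz on untouched trials.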